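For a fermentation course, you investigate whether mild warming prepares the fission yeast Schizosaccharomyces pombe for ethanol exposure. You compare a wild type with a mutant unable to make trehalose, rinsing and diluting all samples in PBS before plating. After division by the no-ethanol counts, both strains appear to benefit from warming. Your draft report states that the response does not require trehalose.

Question 1: What has the calculation assumed?

Answer: It assumes that rinsing and dilution spare equal fractions of exposed and unexposed cells. The observed ratio is real survival multiplied by exposed recovery over unexposed recovery. Ethanol injury and warming could shift those recoveries, creating or hiding a benefit.

Question 2: Why doubt that assumption for this mutant?

Answer: Trehalose-deficient Candida albicans dies in PBS, apparently from hypoosmotic shock. Its seeming protection by glucose against peroxide disappears with sorbitol dilution, prototrophic strains and gentler doses, though the diluent's own share is uncertain. Fission yeast may behave differently, so it needs its own check.

Question 3: What should you do before keeping your conclusion?

Answer: Take both strains through every treatment, then rinse and dilute portions in PBS, growth medium or 1 M sorbitol. Plate after 20 minutes or your longest bench delay, and divide by the counts from medium. If PBS leaves recovery intact throughout, your counts stand. Otherwise, repeat with sorbitol, provided it performs well, using matched prototrophs and an ethanol dose giving intermediate survival for each strain.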